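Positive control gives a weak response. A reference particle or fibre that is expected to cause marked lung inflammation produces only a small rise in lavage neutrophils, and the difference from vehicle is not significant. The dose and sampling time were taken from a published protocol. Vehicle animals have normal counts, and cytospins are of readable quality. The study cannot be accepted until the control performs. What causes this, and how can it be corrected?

Most likely, too little well-dispersed material is reaching the deep lung. Start by examining the existing cytospins for particles or fibres in macrophages, using polarised light for quartz. Sparse loading points to the first two causes below, and plentiful loading to the others.

1. The suspension has settled or clumped. Prepare it fresh in an albumin-containing dispersion medium, check a drop microscopically and remix before every animal. Sonicate fibres gently, because shortening reduces their potency.
2. The dose is being swallowed or misplaced. Check with dye in two animals, and correct the anaesthetic depth and tongue position, or instil under direct vision.
3. The material is less potent than the published batch. Quartz varies widely with source and surface ageing, so obtain a proven lot, such as DQ12 or Min-U-Sil 5.
4. The protocol does not transfer to your animals. Check species, strain and dose units, remembering that mice generally respond less to quartz than rats.
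5. With a long fibre such as asbestos, lavage may understate the inflammation, possibly because congested regions release few cells. Examine sections of every lobe from unlavaged lungs at the same dose and time. If lesions are severe, the control has worked, and test fibres need ranking on histology as well as lavage.

Before repeating the study, pilot the original dose and two to three times that dose at one and three days, with three or four animals each. Include an LPS group (about 10 µg per mouse, sampled at 24 hours). A weak LPS response implicates dosing or lavage technique, while a strong one with a still weak particle response (in tissue too, for long fibres) means you should change the preparation or batch.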